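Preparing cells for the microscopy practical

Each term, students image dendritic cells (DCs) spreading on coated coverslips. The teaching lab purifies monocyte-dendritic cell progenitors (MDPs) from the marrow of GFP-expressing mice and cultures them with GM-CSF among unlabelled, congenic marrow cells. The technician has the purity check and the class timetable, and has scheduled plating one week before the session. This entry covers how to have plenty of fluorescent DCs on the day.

In GM-CSF, the progenitor you plate determines when DCs peak. Granulocyte-monocyte progenitors require a three-week plan because their largely CD32b-positive DCs peak after week two. This class uses MDPs, so the existing timetable is right.

1. Plate seven days ahead, because MDP-derived DCs peak by about then.
2. Renew half the GM-CSF medium on day 3 or 4 to sustain growth.
3. Gather loose cells gently on day 7, so that macrophages stay attached.
4. Sort live GFP+ CD11c+ MHC II-high cells to exclude filler and precursors.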